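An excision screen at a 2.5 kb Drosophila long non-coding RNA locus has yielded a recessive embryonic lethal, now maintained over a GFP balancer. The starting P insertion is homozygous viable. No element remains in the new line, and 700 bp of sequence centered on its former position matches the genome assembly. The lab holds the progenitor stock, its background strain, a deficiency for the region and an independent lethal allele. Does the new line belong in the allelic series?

Sequence the whole gene and several kilobases around the insertion site against the progenitor chromosome before classifying this line. Each step follows from how the line was made.

1. Excision altered one chromosome, and the balancer supplies an intact copy that would confuse the reads. Therefore extract DNA from nonfluorescent, homozygous embryos.

2. Transposase broke that chromosome and the cell mended it. A mended chromosome can have a flawless junction yet carry an indel of a few bases 1–2 kb away, whereas the existing read reaches only 350 bases each way. Therefore design overlapping amplicons extending at least 2 kb on both sides and taking in the full transcript and promoter, roughly 5 kb altogether. This step matters most.

3. So slight a change leaves band sizes apparently normal. Therefore sequence all the amplicons.

4. The chromosome already had polymorphisms before the element moved, and the assembly cannot identify which differences are new. Therefore sequence the same interval from the progenitor, background strain and other allele.

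5. An RNA gene can be damaged without any reading frame being disrupted. Therefore retain every change unique to the mutant and confirm it in an independent amplification.

6. Mutations can also arise elsewhere during a screen. Therefore cross to the deficiency, the independent allele and mutants of neighboring genes. Failure to complement the first two points to this locus, whereas complementation of the deficiency points away.

7. A local lesion might affect a neighbor. Therefore test transgenic rescue and measure expression of the target and adjacent genes, remembering that normal levels do not exclude damage. Rescue identifies the gene without proving a specific indel causal.

The premise rests on very few alleles, with the role of repair inferred and the maximum distance unknown. Extend the interval if lethality maps here and nothing turns up. Until the work is done, record the element as lost, the site as intact, the flanks as unsequenced and the cause as undetermined.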